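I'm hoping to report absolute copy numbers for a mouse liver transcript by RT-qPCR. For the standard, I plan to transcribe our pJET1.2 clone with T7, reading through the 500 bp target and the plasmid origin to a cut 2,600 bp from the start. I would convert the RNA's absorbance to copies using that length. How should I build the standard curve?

First, end the template before the origin, with a complete cut or reverse primer just after your target. Crossing this origin can leave roughly half of the transcripts ending inside it. Those lighter molecules still carry the target, so assuming 2,600 nt would undercount your standard and therefore your liver samples.

Transcribe the shortened template, treat with DNase, purify and confirm one band on a denaturing gel. Calculate copies as grams × 6.02 × 10²³ / (340 × the new length in nucleotides), then prepare tenfold dilutions for the curve.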